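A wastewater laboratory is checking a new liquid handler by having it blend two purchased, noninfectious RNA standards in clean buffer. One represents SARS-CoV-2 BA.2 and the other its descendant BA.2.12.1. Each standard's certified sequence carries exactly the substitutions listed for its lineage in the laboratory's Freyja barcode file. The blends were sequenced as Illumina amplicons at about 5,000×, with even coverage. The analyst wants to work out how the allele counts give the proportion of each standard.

Begin with a read covering site i. It comes from genome h with probability approximately equal to that genome's proportion, p(h). Let G(i,h) be 1 if the genome carries the alternative allele and 0 otherwise. The expected allele frequency is then

E[f(i)] = Σ G(i,h) p(h), summed over genomes.

Barcode fitting replaces G with a matrix B holding one column per lineage. With q denoting the true lineage totals,

f = Bq + (Gp − Bq) + noise.

In sewage, the middle term is generally nonzero, because circulating genomes have gained mutations since their lineage's root, sometimes ones a neighbor also carries. The fit absorbs that term by moving abundance between relatives. Depth reduces only sampling noise, and bootstraps measure only that noise. Such samples call for selecting haplotypes from a full mutation-annotated tree, as WEPP does, and summing afterward.

Here, however, the certified sequences equal the barcodes, and the buffer contributes no other genomes. Thus Gp = Bq, the middle term vanishes, and ordinary Freyja is the right model. The procedure follows directly:

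1. Align the reads, trim primers and exclude poor bases, so that the counts reflect the templates.
2. At each site, record the depth d(i) and calculate f(i) as alternative reads divided by depth.
3. Find the q that minimizes Σ w(i) × |f(i) − (Bq)(i)|, with nonnegative proportions summing to one. The weight w(i) increases with depth because better-covered sites are more precise, while absolute differences limit the pull of an aberrant site. Freyja's demix command performs this fit.
4. Bootstrap to estimate the uncertainty from read sampling.
5. Confirm that the sites separating the standards give similar proportions, since disagreement could indicate uneven amplification.

Report the two barcode estimates with their intervals, and compare them with the ratios programmed into the liquid handler.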